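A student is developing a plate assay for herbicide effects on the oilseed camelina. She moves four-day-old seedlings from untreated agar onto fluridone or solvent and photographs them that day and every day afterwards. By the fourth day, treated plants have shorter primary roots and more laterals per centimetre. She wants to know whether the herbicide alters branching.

Question 1. Does shortening explain the density?

Not necessarily. In Arabidopsis, fluridone raises lateral number on pre-existing root, apparently through transient auxin excess, and lowers it on subsequent growth. Camelina needs its own test.

Question 2. Would counting all laterals, or just those on new growth, provide that test?

No. Gains and losses can cancel in totals, and new growth excludes the stimulated region.

Question 3. What should she measure?

She should split each root at its original tip position and compare each part's daily counts and lengths with the same part in controls. More laterals on the older part demonstrate real induction.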